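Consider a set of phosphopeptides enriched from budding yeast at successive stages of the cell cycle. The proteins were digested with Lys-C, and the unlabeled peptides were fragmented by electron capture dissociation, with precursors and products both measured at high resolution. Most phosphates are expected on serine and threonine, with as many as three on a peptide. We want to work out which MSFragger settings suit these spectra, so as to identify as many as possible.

A precursor is weighed before activation, whereas its fragments show only the modifications that survive activation. The right search follows from that difference.

Let the unmodified peptide have mass M and carry n phosphates. Its precursor mass is M + 79.96633n. A fragment of unmodified mass F that retains k phosphates weighs F + 79.96633k. If a site instead loses phosphoric acid, its contribution becomes 79.96633 − 97.97689 = −18.01056. If it loses HPO₃, its contribution is zero.

Loss dominates in HCD at normalized collision energies of about 35 and above. Predicting intact forms then adds little, and only the total phosphate mass is needed. One would accordingly remove variable phosphate completely and use labile offsets of 0, 79.96633, 159.93266 and 239.89899 on STY. One would enable delta mass localization with the −18.01056 remainder, leave diagnostic and peptide remainder ions unset, and retain neutral loss removal because water loss has the same mass. Shifts would be reported as variable modifications, passed through Percolator at 1% FDR and localized by PTMProphet in lability mode without the phosphoric acid loss.

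These yeast peptides, however, were fragmented by electron capture. That process cuts the backbone while largely preserving side-chain modifications, so the premise of extensive loss fails. The fragments follow F + 79.96633k, with k increasing by one each time the ion series passes a phosphorylated residue. This is precisely the pattern that a conventional search calculates, which leads to the usual procedure.

1. Specify 79.96633 as a variable modification on S, T and Y, with a limit of three, so that each arrangement is predicted.
2. Score c and z ions, the main products of electron capture.
3. Validate the matches and apply a 1% FDR threshold.
4. Localize from the phosphate-bearing fragments, and check in a few spectra that the mass steps fall at the assigned residues.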